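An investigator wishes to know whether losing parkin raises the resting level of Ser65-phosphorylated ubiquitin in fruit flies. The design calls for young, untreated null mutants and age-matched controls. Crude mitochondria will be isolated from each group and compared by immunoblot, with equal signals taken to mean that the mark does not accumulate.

**1. Why does it matter that the flies are both parkin-null and untreated?**

In just these animals, crude mitochondrial fractions show little or no increase over wild type, although whole lysate shows abundant pS65-Ub. The design would lead to the wrong conclusion.

**2. How can the accumulation be detected?**

Lyse the flies whole. Disrupt 5–20 in 180 µL of chilled RIPA with protease and phosphatase inhibitors, using 1.4 mm ceramic beads for three 10-second bursts with cooling between. After 10 minutes on ice, centrifuge at 21,000 × g for 5 minutes, then centrifuge the supernatant for another 10. Blot 30 µg, with a Pink1-null lane to establish that the signal is pS65-Ub.

**3. What would justify using fractions?**

They must be seen to retain the mutant's excess. Divide one batch of each genotype between the two preparations, and compare equal protein on the same membrane at the same exposure. Some signal in a pellet does not demonstrate full recovery. As this design includes no such evidence, the investigator should switch to whole lysate.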